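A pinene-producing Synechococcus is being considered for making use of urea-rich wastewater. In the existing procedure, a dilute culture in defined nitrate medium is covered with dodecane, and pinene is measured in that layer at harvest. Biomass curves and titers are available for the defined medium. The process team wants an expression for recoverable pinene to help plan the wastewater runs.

Let X(t) be biomass concentration and q its production rate per unit biomass. Assuming efficient trapping from addition time a until harvest T, and loss of everything made earlier, the titer is

P(a) = ∫ qX(t) dt, integrated from a to T.

If solvent leaves the cells unaffected, a = 0 is best. However, tolerance on nitrate does not establish tolerance elsewhere, and inhibition makes X depend on a. Splitting the integral at 72 hours gives

P(72) − P(0) = G − E,

where E is the pinene an immediate overlay captures in those hours, and G is the extra made afterward by cultures spared early exposure. E is probably small because biomass starts low. G accumulates throughout the remaining run, so sensitive cultures can gain by waiting.

Such sensitivity is known from Cyanothece PCC 7425 on urea and needs checking here. Run triplicates with immediate, 72-hour and no overlay, in wastewater and nitrogen-matched nitrate medium. Divide overlaid growth by overlay-free growth within each medium. If immediate addition gives a ratio near one, retain it. Otherwise, start from 72 hours and select the timing with the largest measured P, counting pinene withdrawn in samples.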